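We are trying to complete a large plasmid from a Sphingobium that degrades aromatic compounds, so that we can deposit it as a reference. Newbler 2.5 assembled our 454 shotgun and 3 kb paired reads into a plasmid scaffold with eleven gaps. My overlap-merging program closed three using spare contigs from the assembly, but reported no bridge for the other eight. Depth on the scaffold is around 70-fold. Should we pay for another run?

Recheck the spare contigs first. Your program may require overlaps to reach both contig ends. A collapsed insertion sequence often carries a tip from one of its locations, so it passes that test there and fails everywhere else.

Search all contigs with the kilobase bordering each side of each gap, using BLASTN on both strands. Try identity above 95% and E below 1e-10 for the aligned stretch alone. Retain correctly oriented hits leading into the gap despite unmatched tips, including contigs you have already placed. Elevated depth supports a repeat, and a tip matching another gap's flank explains the disagreement. Inspect these by eye, as there is no established allowance for tip length.

Extend until the sides meet. Then delete the conflicting repeat tips in favour of the unique flanks, and merge with each overlap represented once. Otherwise your reference will contain misplaced or duplicated DNA.

Check the added lengths against the paired-read estimates, remap, and revisit joins below about fivefold depth. Only the gaps still open need new laboratory work.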